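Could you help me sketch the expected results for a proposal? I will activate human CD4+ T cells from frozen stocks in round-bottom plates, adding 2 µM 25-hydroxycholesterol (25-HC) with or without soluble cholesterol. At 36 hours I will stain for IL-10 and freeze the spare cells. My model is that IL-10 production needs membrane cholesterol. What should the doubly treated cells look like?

Your prediction rests on one treatment reversing another's effect. That can happen because it replaces what was lost, or because it stops the first treatment working, and a final readout looks the same either way.

Expect IL-10 to recover, perhaps completely. But the stain alone would seem to support your membrane model even if the cells really needed an intermediate made on the way to cholesterol.

What you could not guess from feedback regulation is that the SREBP-2 target genes should recover too. In this system soluble cholesterol reverses their repression by 25-HC, for reasons still unexplained. Your doubly treated cells therefore cannot be assumed to have synthesis switched off.

Include vehicle and cholesterol-only wells, and use the spare cells from all four conditions for qPCR of LDLR, HMGCS1, FDFT1 and DHCR7, scaled to each donor's vehicle. Sketch these falling with 25-HC and rebounding with the combination. Say in the proposal that this pattern leaves cholesterol supply, resumed synthesis and neutralisation of 25-HC all open.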